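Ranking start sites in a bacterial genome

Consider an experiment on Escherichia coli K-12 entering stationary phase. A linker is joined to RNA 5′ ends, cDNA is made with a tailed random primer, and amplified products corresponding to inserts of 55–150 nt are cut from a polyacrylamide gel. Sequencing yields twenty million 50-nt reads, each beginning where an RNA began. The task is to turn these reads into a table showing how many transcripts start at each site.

Search for the 3′ adapter, including the primer tail, and trim it before aligning, leaving 5′ ends intact. Gel selection does not guarantee a minimum insert length. About half the reads can contain adapter despite the cut, and end-to-end alignment rejects those with more than a few adapter bases.

For reads still unmapped, shorten the 5′ prefix one base at a time until it matches exactly, stopping near 14–16 nt to limit chance matches. Tabulate starts by insert length, calling an insert short only when adapter follows. Short and full-length inserts can come from different loci, which a pooled ranking would conceal.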